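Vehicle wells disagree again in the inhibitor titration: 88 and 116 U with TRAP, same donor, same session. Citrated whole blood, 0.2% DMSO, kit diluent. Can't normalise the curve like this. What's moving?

My best bet is the age of the blood. Assuming this is impedance aggregometry, responses can be low just after the draw, recover over roughly half an hour, then fade over hours. Check the run times: an early 88 suggests too little rest, while a late 88 suggests ageing. Check whether the kit diluent contains CaCl₂ too, since fresh citrated blood can read low with TRAP in calcium saline but seems to hold steady in plain saline. Rest tubes for 30 minutes at room temperature, finish within two hours of the draw, and give every well the same diluent and DMSO incubation.

Next is sampling, since red cells settle and tubes differ. Discard the first tube, pool the rest and invert gently before each aliquot. After that, suspect TRAP delivery or a channel. Use one fresh aliquot, pipette it below the surface, and check stirring and agreement between electrode pairs. Matched 0.2% DMSO is unlikely to explain the gap.

To separate these, run vehicle in all channels at once on rested blood, then repeat an hour later. A shift between runs indicates time, a consistently odd channel indicates hardware, and random scatter indicates mixing, pipetting or test cells. Aim for a CV of about 10% or less.

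For the titration, randomise the concentration order and normalise to a vehicle in each run, rotating its channel. You can provisionally rescue existing data if several timed vehicles show a smooth drift, but with only these two I would repeat it.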